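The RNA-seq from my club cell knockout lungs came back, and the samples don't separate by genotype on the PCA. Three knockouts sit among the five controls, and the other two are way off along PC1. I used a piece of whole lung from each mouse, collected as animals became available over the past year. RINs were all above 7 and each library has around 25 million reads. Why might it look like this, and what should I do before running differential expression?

My best bet is that PC1 reflects which piece of lung you took. Club cells line the airways and are a small, variable fraction of any piece, so airway content can swamp the genotype effect. Next come collection differences (age, sex, extraction batch or infection), then variable deletion, with only the two outliers being good knockouts. Your RINs and depth are fine.

Look at the PC1 loadings and colour the plot by those variables. Foxj1 and Scgb1a1 moving together against Sftpc and Ager suggest sampling, although your knockout could itself alter airway markers. Myh6 suggests pulmonary vein or heart, while interferon or neutrophil genes suggest inflammation. If the outliers are your oldest knockouts, consider a progressive phenotype. Then re-genotype and check reads over the floxed exon, remembering that other cell types can mask deletion, so staining spare tissue is more decisive.

Don't drop samples on PCA position alone. Run differential expression with one or two justified covariates, provided they aren't confounded with or caused by genotype, and compare results with and without the outliers. Real differences can exist without PCA separation.

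If composition dominates, repeat with sorted club cells or dissected airways from age-matched littermates processed together. Failing that, homogenise the same entire lobe from each mouse.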